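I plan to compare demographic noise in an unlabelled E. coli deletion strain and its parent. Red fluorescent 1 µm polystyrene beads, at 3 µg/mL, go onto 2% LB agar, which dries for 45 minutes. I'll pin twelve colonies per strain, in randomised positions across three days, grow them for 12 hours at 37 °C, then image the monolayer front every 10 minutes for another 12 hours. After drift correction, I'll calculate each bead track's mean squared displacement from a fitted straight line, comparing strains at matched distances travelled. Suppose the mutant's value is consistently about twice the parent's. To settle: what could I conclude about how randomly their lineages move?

You could conclude that the mutant's lineages wander more at the colony front, with about twice the mean squared sideways displacement over a given distance. That makes a typical excursion about 1.4 times as large.

The reading depends on beads moving with the cells beside them, so it is worth asking whether they could slip or be left behind. A 1 µm bead is about as wide as an E. coli cell and lies on the same surface. It has negligible inertia and is held against the agar by a thin liquid film, so it moves when cells push it and stops when they stop. Cells in the monolayer also move by being pushed as their neighbours grow. Beads and lineages therefore respond to the same local shoving.

Some beads will drop behind the front, but this mainly shortens their useful tracks. Comparing strains at matched distances keeps short tracks from being scored against long ones, and also allows for different expansion speeds. An occasional slip past a cell adds an error of roughly a micrometre, whereas lineage wandering accumulates along the track. To create a false twofold difference, slipping would have to happen repeatedly and mainly in the mutant, adding as much variance as the parent's whole signal. Nothing here points to that, and both strains push the same beads over the same agar.

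Drift correction removes shared movement of the image, while the fitted line removes each track's steady outward direction. Randomised positions and agreement across three days make a local agar effect unlikely.

Report the ratio with a confidence interval, using colonies as replicates and day as a block. Under these conditions, the deletion roughly doubles the random lateral spread of lineages, which indicates stronger demographic noise at the front.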